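Commercial plasma-derived factor X (FX) can carry traces of protease activity, attributed to factor Xa, and can disturb surface plasmon resonance (SPR) measurements on certain immobilized adenovirus types. This has been reported only in passing, and the affected types and the direction and size of the error are not established. Using one FX stock throughout therefore doesn't guarantee a fair comparison between vectors, and clean curves on one type don't validate the stock for another.

Proteolysis by Xa is a possible explanation for the interference, though another protease, or aggregated or degraded FX, could be responsible instead.

A workable precaution is to pretreat the FX used for every vector with GGACK, an irreversible inhibitor of Xa, at a final concentration of 125 µM for 30 minutes on ice. Then dialyze the FX and vectors at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, and measure the FX concentration at 280 nm.

How much the treatment helps, and whether it alters FX binding, are not established, so check your own stock. Dialyze treated and mock-treated portions separately, and compare repeated injections on fresh surfaces of each adenovirus type.

For the SPR itself, a workable running buffer is the dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20. Immobilize about 300–5,000 response units of particles on a CM5 chip, and inject four FX concentrations, one in duplicate, at 50 µL/min. Regenerate for 2 minutes with 3 mM EDTA replacing the calcium and magnesium, then re-equilibrate for 1 minute. Double-reference, fit globally to a 1:1 model, and withhold constants when curves don't fit.

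The warning comes from species C adenoviruses and one supplier's FX. Other suppliers, recombinant FX and other adenovirus species are open cases, so run the check with those too. Don't inhibit Xa when its activity is what you are studying.

Let the comparison decide. If both portions give stable, matching curves, that stock shows no problem on those types. If both are stable but disagree, the comparison can't tell you whether the treatment removed an artifact or changed the FX, so regard that affinity as unsettled. If both misbehave, look at residual protease activity, aggregation and the surface before trusting any affinity. If only the treated portion behaves well, use treated FX for all vectors and repeat any comparisons made without it.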